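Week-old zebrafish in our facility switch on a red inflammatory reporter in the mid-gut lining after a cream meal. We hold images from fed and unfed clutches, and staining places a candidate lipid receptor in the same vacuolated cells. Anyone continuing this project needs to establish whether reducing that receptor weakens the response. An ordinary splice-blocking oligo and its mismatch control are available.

These cells swallow luminal fluid so actively that plain morpholino can work from the water, long after an injected dose has waned.

1. Prepare each oligo at 20 µM in fish water. Pinocytosis makes carriers unnecessary.
2. Add six-day-old larvae 24 hours before the cream, so receptor levels can fall.
3. Maintain the bath until imaging, so delivery continues.
4. Quantify only the vacuolated segment, since uptake stops there. Expect partial knockdown.
5. Check splicing in cells sorted after a parallel fluorescein-tagged soak, because few targets have been tried this way.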